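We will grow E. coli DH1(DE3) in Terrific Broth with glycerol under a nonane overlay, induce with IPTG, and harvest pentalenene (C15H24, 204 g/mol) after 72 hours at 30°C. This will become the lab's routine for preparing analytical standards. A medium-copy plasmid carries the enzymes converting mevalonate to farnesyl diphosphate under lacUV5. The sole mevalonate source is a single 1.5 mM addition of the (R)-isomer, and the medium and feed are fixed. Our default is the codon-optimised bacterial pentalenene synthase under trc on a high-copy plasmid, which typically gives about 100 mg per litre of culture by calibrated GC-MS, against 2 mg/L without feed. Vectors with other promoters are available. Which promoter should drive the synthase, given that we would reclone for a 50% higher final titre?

A different promoter can only raise the final titre if there is substrate left to convert, so I'll start with the feed. Each pentalenene needs three five-carbon units, each from one mevalonate. The feed is all the usable (R)-isomer, so 1.5 mM can give 0.5 mM product, which at 204 g/mol is 102 mg/L. Adding the unfed 2 mg/L gives about 104 mg/L. We already get about 100, and recloning needs 150.

Could the rich medium and glycerol supply the difference? They feed the native isoprenoid pathway, but they are also present in the unfed culture. That contribution would have to rise roughly 25-fold. The same synthase handles fifty times more material when fed, so the unfed titre looks limited by precursor supply, which a new synthase promoter should not fix.

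IPTG induces both plasmids, and high-copy trc expression may burden the cells or compete for Lac repressor. Relieving that might improve growth or speed, but it adds no mevalonate, and conversion already appears complete by harvest.

The nonane needs a thought too. It traps product, but it can also evaporate over 72 hours at 30°C, concentrating the pentalenene. If our titre were calculated from the starting overlay volume, it could be inflated. To leave room for a 50% gain, the true titre would have to be below about 70 mg/L, meaning roughly a third of the overlay had vanished unaccounted for. That is physically possible in a vented flask, but our figure is calibrated per litre of culture and lands just where the stoichiometry predicts, so I expect it is real. Any product lost to the air would only put actual conversion nearer the ceiling.

I'll confirm that the titre calculation allows for overlay loss, and keep the synthase under trc without recloning.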